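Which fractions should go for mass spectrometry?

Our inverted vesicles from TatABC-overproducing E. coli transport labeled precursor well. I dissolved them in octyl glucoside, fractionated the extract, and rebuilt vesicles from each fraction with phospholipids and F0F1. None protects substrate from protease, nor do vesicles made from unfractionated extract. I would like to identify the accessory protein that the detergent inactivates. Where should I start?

Blaming a damaged protein would probably misdirect your search. Tat tolerates octyl glucoside, but needs the glycolipid MPIase, which carries over poorly even from active membranes.

Retest the unfractionated preparation first. Mix its proteoliposomes 4:1, by phospholipid, with liposomes carrying purified E. coli MPIase and diacylglycerol at 25% each, leaving roughly 5% each overall. Fuse through three freeze-thaw-sonication cycles and extrude. Run diacylglycerol-only donors alongside.

After incubation with ATP, measure protease-resistant substrate against input, counting uncleaved precursor too, since transport can occur without processing. Postpone mass spectrometry until you have that answer.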